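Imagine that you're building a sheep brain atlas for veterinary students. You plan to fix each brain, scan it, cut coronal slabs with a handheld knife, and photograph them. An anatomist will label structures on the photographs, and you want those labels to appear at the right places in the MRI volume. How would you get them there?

Most of you would pick an MRI plane and warp the photograph across it. Now picture a bowed sheet passing through that plane. However far you slide points along the plane, you never reach the rest of the sheet. In fixed human brain, hand-cut coronal faces generally match just such curved surfaces. For sheep, you'll need to check.

So run your rigid, affine and in-plane fits, and save the result. Then optimize in-plane and through-plane displacements together. Leave room in depth. Human slabs sometimes need 6.5 mm, which is neither an upper limit nor an estimate for sheep.

Lay the photograph's gray-white boundary over the resampled MRI from each version. Look left, look right, and look down the midline. Check the Jacobian too, for unbelievable stretching. If your cuts really are flat, expect no gain. If local errors remain, try fitting the hemispheres individually, blending and rechecking, although evidence for that is sparse even in humans.

Transfer your labels with the joint fit wherever its contours align and its stretching is plausible.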